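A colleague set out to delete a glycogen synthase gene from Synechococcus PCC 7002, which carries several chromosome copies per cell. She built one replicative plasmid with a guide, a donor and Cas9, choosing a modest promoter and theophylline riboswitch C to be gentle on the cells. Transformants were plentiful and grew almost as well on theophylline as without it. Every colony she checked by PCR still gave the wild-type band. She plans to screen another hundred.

More screening is unlikely to pay. Cas9 must clear the wild-type allele from every chromosome copy, and so little killing suggests weak cutting or escape mutations. Her gentle design may not even be tight, because in Synechocystis riboswitch C is both weak and leaky.

She should pair a strong promoter with a tight switch. The design to try is Ptrc, its 5′ untranslated region, the constant region preceding the switch, riboswitch B and untagged Cas9, in that order.

The evidence is limited and comes from Synechocystis, so she should compare designs in her own host first. Against a control lacking Cas9 expression, she wants plentiful uninduced transformants and heavy killing on theophylline, starting at 0.25 mM. She should rank designs by the fraction surviving induction multiplied by the fraction of survivors edited. If killing stays slight, she should redesign the guide.

For plasmid removal, Synechocystis uses nickel-inducible PnrsB driving LVA-tagged MazF. That relies on chromosomal nickel regulators, so she must check that it responds in her strain.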